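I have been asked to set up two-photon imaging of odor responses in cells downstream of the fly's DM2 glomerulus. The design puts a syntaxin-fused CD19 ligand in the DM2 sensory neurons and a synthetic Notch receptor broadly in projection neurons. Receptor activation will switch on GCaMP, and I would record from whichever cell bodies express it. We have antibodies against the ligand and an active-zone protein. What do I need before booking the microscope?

I need to know where the GCaMP cells put their dendrites. Overexpressed syntaxin fusions can label projection neurons of unrelated glomeruli, and from a cell body alone I would credit their odor tuning to DM2. The leading explanation is ligand contacting cells away from synapses, with a larger supply of active ligand as the runner-up. Staining for active zones cannot tell me whether the right cells switched on.

So anatomy comes first. I will cross in synaptobrevin and syndecan versions separately, since both restrict uniglomerular labeling to donor glomeruli, and use the neuroligin-tailed receptor. For each ligand, including syntaxin, I will stain GCaMP in 10–20 lobes and count uniglomerular cells arborizing within DM2 and elsewhere. Flies without the sensory driver will give me background. Outcomes vary from lab to lab, so I want these counts from our own stocks.

If expected cells are absent, I will stain for the receptor, add a second ligand copy and count again. I will book imaging only for a genotype that labels DM2 neurons and keeps the other glomeruli at background.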